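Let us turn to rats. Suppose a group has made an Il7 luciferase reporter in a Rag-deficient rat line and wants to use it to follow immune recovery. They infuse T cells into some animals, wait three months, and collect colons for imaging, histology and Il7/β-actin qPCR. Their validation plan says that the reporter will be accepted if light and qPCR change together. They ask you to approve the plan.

That rule could throw away a faithful reporter. In lymphopenic mice, restoring T cells can dim the intestine while raising colonic Il7/β-actin. Excess IL-7 has enlarged the epithelium that makes it, and T cells reverse the enlargement by consuming the cytokine. The camera registers all that missing tissue. The PCR ratio mostly overlooks it, since the reference RNA goes missing too. What the ratio does see is the remaining cells, apparently freed from IL-7 receptor-dependent repression of Il7.

So give the group a better test. Have them measure crypt height and Ki67, estimate producer number, and divide the fold change in light by the fold change in producers. If, say, half as many cells gave 70 percent of the light, each would be 1.4 times as active. That is the figure whose direction should match qPCR.

Even in mice, labs report mixed outcomes, so the group must check this in rats. They should confirm that the producers supply much of the colon's RNA and that infiltrating leukocytes have not diluted it.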